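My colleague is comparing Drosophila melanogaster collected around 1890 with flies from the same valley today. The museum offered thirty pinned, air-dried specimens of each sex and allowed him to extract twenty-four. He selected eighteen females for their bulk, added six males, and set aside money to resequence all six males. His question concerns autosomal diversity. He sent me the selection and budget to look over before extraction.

I would reverse both the selection and the reserve. A female starts with more DNA, but in tiny air-dried insects the state of that DNA appears to matter more than its original amount. Weak libraries tend to come from the larger flies, possibly because they decompose for longer before drying out. Decades in the same cabinet would not erase that difference. Meanwhile, a male of about 1 mg can give a good genome at this age.

Estimate the weak libraries by multiplying each sex's count by its expected weak fraction and adding the products. Using one half for these old females and one tenth for males, the present selection gives 18 × 0.5 + 6 × 0.1, or about ten, nearly all female. Twenty-four males would give two or three, and an autosomal study loses nothing by the switch.

These fractions are rough, and not every lab sees the pattern. Run the libraries shallowly first, compare insert length, mapped fraction and duplication between any females retained and the males, and then commit the reserve.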